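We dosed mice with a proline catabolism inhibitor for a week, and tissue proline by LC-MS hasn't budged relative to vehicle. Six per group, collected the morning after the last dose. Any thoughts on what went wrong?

My first suspect is timing, since a reversible inhibitor can clear overnight and let proline normalise.

- To catch a transient rise, sample plasma before dosing and at 1, 3, 8 and 24 hours, then collect tissue at the peak.
- Exposure may be inadequate, especially if your inhibitor is irreversible and should outlast the night. Measure drug levels and, for an irreversible compound, liver mitochondrial proline oxidation. If inhibition is weak, increase the dose or frequency.
- Overnight feeding can hide a modest change with six mice. Fast them for four hours, freeze tissue immediately and use labelled proline as the internal standard.

Start by measuring drug in leftover extracts, ideally liver or kidney. If proline stays flat despite good exposure, trace labelled proline into glutamate, because flux can fall without the pool changing. If you used S-5-oxo-2-tetrahydrofurancarboxylic acid, it can inhibit proline respiration in liver mitochondria yet spare kidney. That may not hold in vivo, but check it against tetrahydro-2-furoic acid (THFA), which inhibits both, in your tissue's mitochondria.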